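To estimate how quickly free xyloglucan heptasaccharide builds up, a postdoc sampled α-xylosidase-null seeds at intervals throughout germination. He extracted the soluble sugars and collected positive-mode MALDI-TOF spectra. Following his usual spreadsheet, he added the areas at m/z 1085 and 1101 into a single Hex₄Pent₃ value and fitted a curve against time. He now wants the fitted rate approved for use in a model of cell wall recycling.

A sodiated sugar gains almost the same mass from an extra oxygen as from exchanging its sodium for potassium. Here the alternatives lie at 1101.333 and 1101.312, and separating them takes resolving power above 50,000, beyond routine MALDI-TOF. Since oxidation can be considerable in germinating seeds without α-xylosidase, his curve may combine two compounds with different time courses. The rate is not ready for the model.

Each time point needs reanalysis by high-resolution LC-MS/MS in negative mode, where deprotonation takes the metals out of the question. He should trace 1061.341 for the unmodified sugar and 1077.336 for the form that is 15.995 Da heavier. If the latter yields 941, the usual 120 Da cross-ring loss has become 136 Da, showing additional oxygen at the reducing end. A pure standard processed in parallel will show whether the workup introduces it.

He can then fit separate curves, normalized to sucrose only if sucrose stays steady over his sampling period. Molar rates require calibration standards because ionization may differ. The model should assume no particular oxidation mechanism, as none is established.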